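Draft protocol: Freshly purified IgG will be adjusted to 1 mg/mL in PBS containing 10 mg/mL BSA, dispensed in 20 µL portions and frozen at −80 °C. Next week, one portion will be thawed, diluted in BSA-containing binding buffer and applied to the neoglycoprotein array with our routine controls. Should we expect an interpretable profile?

Comments: Albumin interference might worry a reader, but the binding buffer contains it anyway.

Stress before a binding assay does invite scrutiny, since damaged proteins can gain partners, probably by aggregating or partly unfolding. Freezing does this most readily to unprotected material: IgG in bare PBS can develop false, selective-looking spots despite normal size exclusion. Your formulation, though, amounts to 1% BSA, present before the only freeze. That substantially reduces these artifacts, as does 0.2 M trehalose. Expect a usable profile, and leave the protocol unchanged.

1. Formulate as written, freeze quickly, and store at −80 °C.
2. Thaw one portion in water and use it once.
3. Read the array with its routine controls and artifact-prone spots, as for any run.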